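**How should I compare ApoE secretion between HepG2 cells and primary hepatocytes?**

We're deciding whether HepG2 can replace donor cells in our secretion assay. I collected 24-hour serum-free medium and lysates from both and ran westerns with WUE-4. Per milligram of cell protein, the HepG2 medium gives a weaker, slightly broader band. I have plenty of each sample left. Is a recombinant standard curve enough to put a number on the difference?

Treat your samples with neuraminidase, alongside mock reactions, and quantify the treated lanes. Sialylation reduces the signal WUE-4 gives for ApoE, and running an SDS gel doesn't cure that. Your two cell types may sialylate it differently, so the weaker band need not contain less protein. A standard curve would just convert that error into nanograms.

1. Check your lysis buffer. Something like 1% Triton X-100 with protease inhibitors is fine, but SDS may mean making fresh lysates because it can disable the enzyme. If you concentrate medium, use a 10 kDa cutoff and measure recovery.
2. Set up two identical tubes for every medium and lysate from both cell types.
3. Put broad-specificity neuraminidase in the first and the same volume of buffer in the second. Begin with 60 minutes at 37°C.
4. Stop with sample buffer and run each pair in neighboring lanes. Include enzyme by itself to rule out a cross-reacting band, and a dilution series because signals may climb out of range.
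5. Make sure the higher bands have shifted down and that extra enzyme or time brings no further increase.
6. Add up all ApoE bands per lane and work out G = digested / mock. Your corrected HepG2-to-primary ratio is the mock ratio × G(HepG2) / G(primary), normalized to cell protein as before.

If you also want the fraction secreted, scale the digested signals to the full dish and divide medium by medium plus lysate. Undigested lanes can understate it, since ApoE outside cells may be much more sialylated.

The supporting evidence is small, and interference by a sugar within the epitope is an unproven explanation, but your pairs will show whether you're affected. Before switching models, cross-check by mass spectrometry of unglycosylated peptides. Remember that differences in reuptake or breakdown also change what remains in the medium.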